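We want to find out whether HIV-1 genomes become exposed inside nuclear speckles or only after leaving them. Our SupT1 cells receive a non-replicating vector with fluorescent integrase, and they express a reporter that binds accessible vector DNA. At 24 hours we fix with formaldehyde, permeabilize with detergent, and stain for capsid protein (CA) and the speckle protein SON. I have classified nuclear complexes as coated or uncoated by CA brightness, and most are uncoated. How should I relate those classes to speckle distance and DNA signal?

What stands out is that your classes come from SupT1 nuclei treated only with fixative and detergent. Host CPSF6 covers nuclear capsids and blocks antibodies, so your "uncoated" class may be full of CA. Set those labels aside and split the next culture in two.

Use the first half for your spatial question. Measure speckle distance and DNA reporter signal without PF74, the drug used below. It can drive complexes out of speckles, open capsids and increase exposed DNA foci, creating the very events you want to map. Native CPSF6 association and capsid integrity also belong in this half, with integrity assessed at higher resolution.

Use the second half to ask whether CA is present:

1. Displace CPSF6 with 15 µM PF74 at 37°C from hour 22 to hour 24, keeping a parallel DMSO sample.
2. Settle the cells onto coated coverslips without removing the drug, then give them 15 minutes in 4% formaldehyde.
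3. Wash, apply ice-cold methanol for 10 minutes, rinse in PBS, block and stain.
4. Outline spots in three dimensions using integrase alone. Express each mean CA intensity relative to the average of glass-bound virions in the identically stained DMSO sample.

SupT1 and primary CD4+ T cells need both drug and methanol, although HeLa-derived cells need only one. Establish this for your antibody by testing each, both and neither. The marker must withstand methanol, CPSF6 should leave nuclear spots, and extranuclear CA should hold steady. Judge success by CA signal as well as CPSF6 loss. Adopt the briefest effective pulse, and check nuclear spot counts against DMSO, since labs differ on whether the drug eliminates spots.

Do not rebuild your classes from the improved intensities. Several capsids can occupy one confocal spot, so brightness cannot tell you whether any one is closed.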